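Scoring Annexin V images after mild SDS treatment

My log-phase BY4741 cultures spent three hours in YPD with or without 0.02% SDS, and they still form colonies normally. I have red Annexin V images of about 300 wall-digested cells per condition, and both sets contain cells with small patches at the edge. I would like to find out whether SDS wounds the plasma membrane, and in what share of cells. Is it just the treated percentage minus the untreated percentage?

No, you need to know where each patch sits. Healthy yeast expose phosphatidylserine at bud scars, and about half of a growing culture has at least one scar. A mother that already stains there and then gets wounded adds nothing to your difference. Subtraction also fails if SDS shifts the proportion of mothers. Your red-only images cannot resolve this, so repeat the experiment as follows.

1. Grow the SDS and mock cultures as before.
2. Digest in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature. Pick a time that lets the probe in but leaves scars recognizable.
3. Apply red Annexin V for 20 minutes, then Calcofluor white, and collect two-channel stacks spanning each cell.
4. Look at the chitin under every patch. This step matters most. A ring is a bud scar, so reject that patch. A filled spot is what a wound accumulates, so accept that patch. Rejecting all overlap with Calcofluor would erase real damage.
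5. For each culture, compute 100 × (cells with at least one patch away from scars) / (all cells scored). Put burst and evenly stained cells in their own category.
6. Verify that mock patches are mainly on rings and that the extra SDS patches are on chitin spots. Scar staining is only thinly documented, and in digested cells, so your own control matters.

To confirm that the membrane actually opens, incubate undigested cells in DAPI medium for 15 minutes with no addition, SDS, 20 mM EGTA, or SDS plus EGTA. Wounds appear to reseal quickly when calcium is available, so expect SDS alone to label only a small minority. Widespread labeling confined to the combination supports wounding and repair. It is not an exact wounding rate, because EGTA may sensitize cells.

Describe your patch score as the share of cells exposing phosphatidylserine outside scars. It does not count every cell that was ever wounded.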